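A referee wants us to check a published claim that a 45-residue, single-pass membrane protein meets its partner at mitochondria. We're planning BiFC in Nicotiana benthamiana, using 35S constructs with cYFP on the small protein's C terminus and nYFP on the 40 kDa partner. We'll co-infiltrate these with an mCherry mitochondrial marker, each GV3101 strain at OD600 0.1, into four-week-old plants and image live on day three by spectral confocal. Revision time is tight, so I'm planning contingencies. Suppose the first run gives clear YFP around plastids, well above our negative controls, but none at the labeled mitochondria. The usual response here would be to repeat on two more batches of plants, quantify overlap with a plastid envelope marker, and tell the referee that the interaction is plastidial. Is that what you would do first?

Chlorophyll autofluorescence is the first suspect for any signal near plastids, but spectral imaging and a clear margin over the negative controls make it unlikely. Infiltration stress is also a weak explanation, since the bacterial density is modest, day three is routine and the controls share both. Mitochondria often lie against plastids, but the mCherry marker would reveal that. The YFP is therefore probably a real complex at the plastid envelope, and the question is whether the untagged proteins would be there.

That doubt is harder to remove. A 45-residue protein with one membrane span, typically about 20 residues, has very little else to carry its address. Such proteins are often sorted by the span and its short charged flanks, sometimes requiring a free C terminus, and small changes can shift them between the mitochondrial and plastid outer membranes. The cYFP fragment, typically 65 to 85 residues, is larger than the protein itself and sits right beside that information. If the fusion is misdirected, it could capture overexpressed partner at plastids and hold it there, because reconstituted YFP is essentially irreversible. Negative controls address background complementation, but say nothing about correct targeting.

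Two more batches and an envelope marker would reproduce such an artifact just as faithfully as a true localization. They would consume the revision time without separating the two readings, and the missing mitochondrial signal cannot count against the published claim until the fusion is known to reach mitochondria.

The first step should therefore be to repeat the BiFC with cYFP moved to the small protein's N terminus, cloning that construct now. Since either end could matter, the same infiltration should include the small protein alone, tagged with intact YFP at each end in turn, alongside the mitochondrial marker. Mistargeting remains a risk rather than a finding, but confidence is high that this test should precede any claim to the referee of a plastidial interaction.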